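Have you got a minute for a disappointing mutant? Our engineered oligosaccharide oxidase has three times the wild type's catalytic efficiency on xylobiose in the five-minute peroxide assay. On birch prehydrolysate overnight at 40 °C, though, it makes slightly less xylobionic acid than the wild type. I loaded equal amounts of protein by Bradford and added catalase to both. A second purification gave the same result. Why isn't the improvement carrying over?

My best bet is that the mutant dies sooner. Activity mutations often cost stability, which a five-minute assay won't reveal. These are the causes I'd consider, in order:

1. It is less stable at 40 °C or during turnover. Try 25 to 30 °C, add the enzyme in portions, and top up the catalase, which can also fade overnight.

2. Catalytic efficiency isn't what limits the yield. If the gain came from a lower Km, it disappears at high xylobiose concentrations, so compare the kcat values. If both enzymes run short of oxygen, use a shallow, well-shaken reaction. Check the final pH and remaining xylobiose too, since both may have stalled from acidification or simply finished.

3. The mutant is more distracted or inhibited by the prehydrolysate. Xylose and longer xylo-oligosaccharides compete for it, so look for their acids. Phenolics may inhibit it, in which case dilution or activated charcoal should help.

You can separate these in one experiment. Run both enzymes on prehydrolysate and on pure xylobiose at the same concentration and pH, measuring sugar and acid at 0, 0.5, 1, 2, 4 and 8 hours and overnight. At each point, dilute an aliquot into your standard assay for residual activity. Carried-over catalase and phenolics interfere with peroxide detection, so normalize to each mixture's time zero, or use an oxygen electrode.

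An early lead that fades along with residual activity means instability. A lead only on pure xylobiose points to competition or inhibition. No lead in either suggests substrate saturation or oxygen limitation, and faster conversion with better aeration identifies the latter.

Also compare flavin content, because Bradford counts inactive protein too. If the mutant proves fragile and cooler running doesn't rescue it, use the wild type for now and move the mutation into a more stable background.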